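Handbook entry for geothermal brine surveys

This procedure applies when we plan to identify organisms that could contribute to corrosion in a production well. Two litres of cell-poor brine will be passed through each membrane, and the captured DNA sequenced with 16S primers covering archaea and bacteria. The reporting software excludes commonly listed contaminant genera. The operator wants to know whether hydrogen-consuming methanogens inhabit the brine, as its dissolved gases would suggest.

1. Sequence field, extraction and no-template blanks, even those without bands, using the brine samples' reagent lots and primers. Methanogens occur in extraction blanks too, and controls must be able to reveal them.

2. Compare exact variants and counts before exclusions, because the software passes unlisted organisms from any source.

3. Record the origin as unresolved when blanks hold comparable amounts or suitable controls are missing. Favourable gases cannot establish where DNA originated.

4. Select variants recurring in brine and absent from every control for corrosion follow-up as probable residents.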